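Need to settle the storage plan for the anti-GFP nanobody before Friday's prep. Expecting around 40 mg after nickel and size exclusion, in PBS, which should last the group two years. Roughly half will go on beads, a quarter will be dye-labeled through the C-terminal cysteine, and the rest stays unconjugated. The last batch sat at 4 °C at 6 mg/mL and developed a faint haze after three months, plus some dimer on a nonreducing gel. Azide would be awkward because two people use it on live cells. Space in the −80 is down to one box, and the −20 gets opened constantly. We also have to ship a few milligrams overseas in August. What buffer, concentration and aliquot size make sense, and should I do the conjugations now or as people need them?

I'd make the beads now, label the dye portion straight after the prep, and freeze everything except the beads. The dimer is most likely a disulfide through the C-terminal cysteine, and the haze could be aggregation or microbial growth. Freezing limits all three.

Run size exclusion in PBS, pH 7.2 to 7.4, with 1 mM EDTA to slow oxidation. For the unconjugated 10 mg, add 10% glycerol, adjust to 2 mg/mL, filter at 0.22 µm and snap-freeze. Twenty 50 µL aliquots and eight 500 µL reserves fit easily in one box at −80 °C. Keep thawed tubes at 4 °C for up to two weeks, and desalt if EDTA or glycerol would affect the cells. If nobody needs the cysteine, cap it with N-ethylmaleimide and desalt before freezing.

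For labeling, treat 10 mg with 1 mM TCEP for 20 minutes on ice, desalt, and immediately add a two- to threefold molar excess of maleimide dye. After one to two hours, remove free dye and freeze at 1 to 2 mg/mL in the same storage buffer, protected from light. Use a few small working aliquots and larger reserves to split later. If people want different dyes, freeze some uncapped protein and reduce it just before labeling.

Couple the remaining 20 mg at about 1 to 2 mg per mL of resin, using iodoacetyl agarose with freshly reduced protein for oriented attachment, or NHS agarose for simplicity. Store the beads at 4 °C in 20% ethanol or PBS with 0.02% azide, which washes out before use. Never freeze them. If you use beads slowly, couple half now and freeze the remaining protein for next year.

Skip the −20 °C freezer. Set aside the August shipment as its own tubes on Friday, and send it on enough dry ice for a week's customs delay. Thaw one test aliquot early and check it for haze, dimer and GFP binding.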